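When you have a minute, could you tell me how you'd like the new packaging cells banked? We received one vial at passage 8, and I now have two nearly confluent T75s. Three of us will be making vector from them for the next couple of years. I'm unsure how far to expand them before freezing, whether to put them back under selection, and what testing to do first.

Please make a small master bank now, then a larger working bank from it, so all three of you can keep returning to low-passage cells.

- Split both flasks today, before they overgrow. Freeze two insurance vials from part of the harvest and seed the rest into about four T175s.
- Check the supplier's sheet for selection. If it specifies drugs to maintain the packaging genes, use those doses during expansion, and remove them before freezing or making vector. Otherwise, leave selection off.
- At 70 to 80% confluence, freeze 10 to 15 master vials at 2 to 3 million cells each in 90% serum with 10% DMSO. Cool at about 1°C per minute to −80°C and transfer to liquid nitrogen the next day.
- Test spent medium for mycoplasma now, ideally from an antibiotic-free culture. You can freeze while waiting, but quarantine the vials until it's negative.
- Thaw one master vial and check recovery, sterility and titer with a reporter vector. Do STR authentication if the line is human, plus any replication-competent virus testing our approval requires. Then expand that culture into 40 to 50 working vials.

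Plan on a fresh working vial every two months, or sooner if titers fall. Record passage numbers and the baseline titer, and keep a few master vials in a separate tank.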